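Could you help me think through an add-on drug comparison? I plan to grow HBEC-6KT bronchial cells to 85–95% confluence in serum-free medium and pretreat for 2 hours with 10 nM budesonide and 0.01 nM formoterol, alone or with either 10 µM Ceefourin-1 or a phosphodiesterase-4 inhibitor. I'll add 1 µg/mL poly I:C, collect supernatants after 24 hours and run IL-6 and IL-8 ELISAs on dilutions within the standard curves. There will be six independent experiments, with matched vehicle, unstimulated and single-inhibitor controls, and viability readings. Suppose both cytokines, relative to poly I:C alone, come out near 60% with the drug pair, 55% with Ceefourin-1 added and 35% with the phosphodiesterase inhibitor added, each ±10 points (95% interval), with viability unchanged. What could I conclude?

Let's put the effects side by side. The pair removes 40 points, Ceefourin-1 another 5, and the phosphodiesterase inhibitor another 25. Treating the intervals as independent, each difference carries roughly ±14 points, although pairing by experiment may tighten that.

Could poly I:C saturate release and hide suppression? We would need output pinned at a ceiling, yet the pair already lowers it to 60%, and 35% shows room to fall further. The ELISAs are also within range, so a ceiling is unlikely to matter.

Could the cAMP arm already be saturated? Formoterol at 0.01 nM, against a roughly nanomolar binding affinity, occupies around 1% of receptors, and the further suppression argues for spare capacity. Ceefourin-1 at 10 µM is several times its roughly micromolar potency against MRP4, so substantial inhibition is plausible, especially without serum. If hydrolysis clears cAMP much faster than export does, we would expect this pattern.

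We can conclude that phosphodiesterase-4 inhibition adds suppression of both cytokines and outperforms Ceefourin-1 at these doses, without loss of viability. Ceefourin-1 shows no detectable benefit, although an extra reduction of up to roughly 19 points remains compatible with the data. The single-inhibitor controls will help us judge whether the gain exceeds independent drug action.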